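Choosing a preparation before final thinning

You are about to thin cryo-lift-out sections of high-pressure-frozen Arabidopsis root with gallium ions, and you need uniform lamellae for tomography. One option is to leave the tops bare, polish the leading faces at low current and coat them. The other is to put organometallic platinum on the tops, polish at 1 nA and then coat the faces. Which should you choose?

Try the second option, with all three steps. It produces a continuous protective layer and keeps curtaining, or milling streaks, to a minimum. The first seems more careful but leaves too much streaking. The options differ in current as well, so the cap is only a possible explanation.

Confirm the benefit on your instrument, as laboratories' results are mixed. Include sections on the same grid that receive their 1 nA polish ahead of the cap, and compare coded cryo-TEM images. Use either order if both are smooth, and standardize on capping first if it performs better.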